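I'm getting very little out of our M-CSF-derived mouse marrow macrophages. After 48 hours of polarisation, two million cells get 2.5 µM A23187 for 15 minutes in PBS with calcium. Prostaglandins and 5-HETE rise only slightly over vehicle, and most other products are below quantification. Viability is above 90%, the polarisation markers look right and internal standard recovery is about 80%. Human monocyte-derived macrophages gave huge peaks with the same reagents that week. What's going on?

The stimulus is the likeliest cause, as M-CSF mouse macrophages can respond far more weakly to brief ionophore than human ones. Your controls largely clear the reagents and extraction.

1. Try 1% sterile-filtered Staphylococcus aureus-conditioned medium for 3 hours at 37°C in the same buffer, which can give substantially more COX and LOX products. Results vary between labs, so compare it with ionophore, include broth-only and cell-free controls, and recheck viability.

2. Substrate release may be limiting. Compare ionophore with and without 10 µM arachidonic acid, including a cell-free blank. Strong rescue points to supply.

3. If neither helps, enzyme levels are probably low, so blot for 5-LOX, FLAP and COX-2. Try GM-CSF differentiation for leukotrienes, and don't count on IL-4 inducing 12/15-LOX.

4. You may have missed the prostaglandin peak. Assay the polarisation medium, or shorten LPS treatment to 4 to 16 hours.

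Run resident peritoneal macrophages alongside as a positive control, and switch to them if the profile stays too narrow.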